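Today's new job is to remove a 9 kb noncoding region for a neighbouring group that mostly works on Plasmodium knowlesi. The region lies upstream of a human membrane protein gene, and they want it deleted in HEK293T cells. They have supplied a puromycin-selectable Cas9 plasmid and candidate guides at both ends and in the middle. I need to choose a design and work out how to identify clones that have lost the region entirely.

The standard design cuts at both ends, and its weakness is that many alleles acquire small indels or inversions instead of the deletion, so I will have plenty of screening to do.

Could one central cut and a long-armed donor spare me that? In P. knowlesi I would try it first, with arms of 800 bp or more. That parasite lacks canonical end joining, which is probably why donor repair is common among survivors even when the arms are 5 kb away. These cells are human, however. They will readily rejoin a lone break and survive with the region still present, so two guides are the right choice.

I will test the flanking candidates, transfect the best pair, select briefly, and look for the deletion junction in the pool. Then I will isolate single cells and genotype several dozen clones, adding more if complete deletions prove scarce. Each needs a sequenced junction and negative internal PCRs, run with a positive control, because HEK293T may carry more than two copies of the locus.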